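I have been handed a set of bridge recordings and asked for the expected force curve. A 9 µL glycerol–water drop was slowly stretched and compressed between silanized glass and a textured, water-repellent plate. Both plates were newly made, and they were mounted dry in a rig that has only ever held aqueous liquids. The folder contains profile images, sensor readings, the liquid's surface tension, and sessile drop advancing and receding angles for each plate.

A hasty result would get the contact lines wrong by assigning each plate one fixed angle. That would erase the difference between stretching and compression. I need ordinary hysteresis, but do I need anything more?

I would if the texture were infused with oil. Oil can then cloak the bridge, reach the glass and form a pinning ridge. The glass can sweep roughly twice its dry angle range, without plateaus, while the infused end does the sliding. Here, though, both plates are new and dry, and the rig has held only aqueous liquids. There is no oil to carry across. The dry angles and the ordinary surface tension are the right inputs, so I will proceed as usual.

1. I will calibrate the images and extract the gap, along with the contact radius and angle at each plate.
2. I will hold each contact line fixed while its angle lies between that plate's receding and advancing values. It moves inward at the receding angle and outward at the advancing angle.
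3. Starting from the recorded initial shape, I will solve for the bridge profile at each height with the volume held at 9 µL. Each step inherits the previous contact radii, so stretching and compression can follow different paths.
4. I will calculate F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂). Here γ is the supplied tension, R and θ are the contact radius and angle at the sensor plate, and R₁ and R₂ are the signed principal curvature radii there. Negative force means attraction.
5. I will compare the curve with the sensor readings and the calculated angles with the images.

I expect a plateau wherever a contact line slides and a changing angle wherever it is pinned. If the forces disagree, I will check the sensor zero, drop volume and curvature fits first.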